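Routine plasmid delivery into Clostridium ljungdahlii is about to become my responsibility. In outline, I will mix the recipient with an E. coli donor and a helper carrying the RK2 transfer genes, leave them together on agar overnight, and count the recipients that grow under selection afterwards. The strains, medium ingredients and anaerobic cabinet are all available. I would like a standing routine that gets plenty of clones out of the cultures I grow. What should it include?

Above all, I need a pouring calendar. Making plates whenever a request comes in sounds like good practice, yet in these matings fresh agar returns fewer transconjugants than old, well-dried agar. Even a two-day-old plate carries that cost.

I also need to resist adding medium to make the pellets easier to spread. Identical cell numbers give fewer transconjugants in 1 mL than in 100 µL. Getting just one of these two things right still leaves yield behind, which matters when I can expect only a few successes per million recipients.

So I'll date each batch of rich, antibiotic-free agar and use it about two weeks later, dry and anaerobic. The washed E. coli will go into 100–200 µL of anaerobic medium, and the recipient pellet will get no liquid beyond what clings to it. Once combined and spread, they can dry down over 12–20 hours at 37 °C in the cabinet before selection.

My standing rule will be roughly 100 µL of thick suspension on each fortnight-old plate.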